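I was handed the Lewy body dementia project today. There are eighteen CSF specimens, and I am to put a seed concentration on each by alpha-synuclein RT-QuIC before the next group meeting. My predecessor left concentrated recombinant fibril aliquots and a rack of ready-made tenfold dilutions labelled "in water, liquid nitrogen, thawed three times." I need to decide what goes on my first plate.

Reaching for the ready-made rack would be the natural start. But freezing in water can shorten lags, increasingly with repeats and most in the weakest tubes, so I would risk underestimating my specimens. I can't count on their freezing to cancel this, since fibrils in CSF don't noticeably shift.

I'll open an unused concentrate and dilute it into seed-negative CSF. I also don't know whether CSF helps or hinders seeding here, as laboratories disagree. I'll give several negative donors' fluid and water the same spike, then present my numbers as approximate, with that spread beside them.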